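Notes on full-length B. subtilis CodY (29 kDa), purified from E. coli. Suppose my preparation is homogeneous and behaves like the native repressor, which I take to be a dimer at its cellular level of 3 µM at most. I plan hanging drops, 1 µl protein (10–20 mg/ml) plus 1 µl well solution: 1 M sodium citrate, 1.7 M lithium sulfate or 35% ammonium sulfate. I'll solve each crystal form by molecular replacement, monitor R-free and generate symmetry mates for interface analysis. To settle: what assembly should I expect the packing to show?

I should expect CodY dimers as building blocks, but quite possibly packed into a larger assembly, most simply a tetramer made of two dimers. Being a dimer in the cell does not ensure that it will crystallize as one.

The reason is concentration. At 29 kDa, 10–20 mg/ml is roughly 350–700 µM subunit. Mixing halves this, and vapour diffusion then approximately restores it, leaving the protein over 100 times above its cellular ceiling. A dimer–dimer association with a dissociation constant of, say, 100 µM would involve only a few percent of the protein in cells but most of it in my drops. Concentrated citrate and sulfate further favour burial of protein surface.

All three conditions share these pressures, so even the same tetramer in every crystal form would indicate a preferred contact without establishing that it forms in cells. A good R-free would not settle that either.

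I will examine symmetry mates for higher assemblies, then use sedimentation equilibrium from about 3 µM upwards in physiological salt before giving any of them a biological role.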